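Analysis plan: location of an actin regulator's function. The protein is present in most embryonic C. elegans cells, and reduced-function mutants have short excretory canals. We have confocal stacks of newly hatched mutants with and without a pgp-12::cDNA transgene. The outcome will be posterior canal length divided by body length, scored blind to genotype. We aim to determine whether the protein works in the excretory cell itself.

Interpretation will depend first on embryonic expression. Outgrowth starts before hatching, when pgp-12 and glt-3 reporters also mark other tissues. Because the effect on rescue is unknown, we will image our exact fragment in whole embryos throughout canal development, at matched copy number.

Rescue by pgp-12 alone will be reported as consistent with autonomy, with other embryonic contributions unresolved. A firm claim will require at least one of two further results.

1. Canals are rescued using the 785 bp upstream of the T28H11.8 start codon, once we have verified its specificity and onset.
2. Canals shorten when that driver expresses ZIF-1 in animals with endogenously ZF1-tagged protein, while neighboring cells retain the protein.

Tag-only, no-driver animals and driver-only animals must match wild type in hatching and canal length. Since endogenous ZIF-1 degrades tagged proteins in early somatic cells, we will use zif-1(gk117) if ours is required then. We will assess completeness of depletion over a null.

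Failed rescue or residual lumen will count as inconclusive, because T28H11.8 may start after lumen initiation.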